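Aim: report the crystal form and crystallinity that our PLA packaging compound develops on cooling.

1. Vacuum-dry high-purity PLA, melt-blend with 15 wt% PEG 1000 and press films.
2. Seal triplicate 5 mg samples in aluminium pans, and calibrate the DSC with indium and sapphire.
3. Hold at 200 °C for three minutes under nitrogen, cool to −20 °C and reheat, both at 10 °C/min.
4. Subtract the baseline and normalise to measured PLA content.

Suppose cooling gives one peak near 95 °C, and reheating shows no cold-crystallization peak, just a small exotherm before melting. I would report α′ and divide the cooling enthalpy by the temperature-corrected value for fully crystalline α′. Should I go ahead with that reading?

Let's ride along with a PLA chain as the melt cools. In neat PLA, crystallization below roughly 100 °C usually gives disordered α′, while ordered α dominates above roughly 120 °C. That pattern partly reflects mobility, since a sluggish chain gets trapped before it packs properly. Our chain, however, is surrounded by 15% PEG, which lowers the glass transition by very roughly 25 to 30 degrees. At 95 °C it moves much more freely and may form α or a mixture. The peak also spans a range of temperatures, so the earliest crystals grow warmer still.

Does the small exotherm settle it? It is consistent with α′ converting to α, but thin or imperfect α crystals can also melt and recrystallize there. Either way, we are watching crystals change during reheating, which identifies the original form only indirectly. The absence of cold crystallization suggests that crystallization was largely complete on cooling, without telling us the packing.

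This affects the number as well as the label. The reference enthalpy for α′ is roughly a quarter lower than that for α at the same temperature. If we really have α, dividing by the α′ value could overstate crystallinity by roughly a third or more.

The rest holds up. Drying and a short hold under nitrogen limit degradation, while 200 °C should erase earlier crystals. PEG 1000 crystallizes far below 95 °C, so it should not contribute to that peak. Using the cooling enthalpy avoids reorganization during reheating, and the PLA-content and temperature corrections are appropriate.

I would make one addition before reporting: collect wide-angle X-ray diffraction on a sample cooled at the same rate and not reheated, then choose the reference enthalpy for the form found, giving a range if it is mixed. I am fairly confident that DSC alone risks misassigning this blend, although α′ remains possible.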